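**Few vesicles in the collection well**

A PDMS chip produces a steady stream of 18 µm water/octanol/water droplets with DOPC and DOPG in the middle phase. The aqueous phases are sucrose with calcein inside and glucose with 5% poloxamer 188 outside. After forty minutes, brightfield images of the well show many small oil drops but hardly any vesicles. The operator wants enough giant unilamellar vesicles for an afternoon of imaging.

**Possible cause:** In glycerol-free solutions, 5% poloxamer can break vesicles during oil separation, perhaps through interfacial tension gradients. Collecting longer would then mostly add debris. Outcomes range from almost complete loss to reliable success across labs, for unknown reasons, so diagnose first.

**Check:** Run a small batch with a fluorescent membrane label, since brightfield misses vesicles. Plentiful dye-filled rings mean the recipe works. Few rings, loose oil and a bright background indicate rupture. Persistent caps indicate stalling.

**If they rupture:** Lower poloxamer to 0.1% w/v (1 mg/mL) outside and use 0.02% inside. This is the most important change. Suitable solutions are 0.5 M glucose and 0.5 M sucrose, respectively.

**To complete separation:**

1. Start with 25 mg/mL of 2:1 DOPG:DOPC. You need roughly 15 mg/mL at 67% DOPG, or 35 mg/mL at 33%.
2. Aim for a droplet diameter 1.2 times the channel height, which means a 15 µm channel here. Avoid ratios of 0.8 or below.
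3. Set total flow divided by cross-section near 1 mm/s. Widen the channel for more output.
4. Provide about 30 seconds of residence, or 30 mm at that speed. The distance needed for all droplets to convert, divided by speed, should be about 10 seconds or less.
5. If caps remain, increase lipid or charge before centrifuging at 2,000 × g for one minute. Spinning can roughly double the size spread, and hard spins fragment vesicles.

**If you add salt:** Around 100 mM can stall DOPC/DOPG despite centrifugation. Try a POPC mixture with about 20% cholesterol and 30% anionic lipid, swap about 60% of the POPC for DPPC, and spin. Swapping all of it gives misshapen, unstable vesicles.

**Verify:** Recount filled vesicles, then test unilamellarity by α-hemolysin calcein release against an untreated control. These thresholds reflect one setup and few lipids, and 0.1% is not a proven optimum.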